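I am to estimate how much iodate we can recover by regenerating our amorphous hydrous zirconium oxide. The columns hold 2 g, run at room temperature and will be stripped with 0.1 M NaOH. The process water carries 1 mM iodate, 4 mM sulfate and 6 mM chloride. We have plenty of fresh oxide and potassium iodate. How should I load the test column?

The quickest loading would use a strong, clean solution, but then I would be measuring release from a surface filled differently from the one in service. Where a solid can hold a solute in more than one way, concentration and competitors can change how it is held, and so how much comes back.

My solute is iodate and its serious competitor is sulfate. Pure 10 mM iodate leaves 12–20% of the load resistant to alkali, whereas water like ours usually strips almost completely. The shortcut would make a recoverable product look partly lost.

Nor could I correct for it, because the residue is neither a fixed fraction nor a fixed amount per gram. It largely vanishes with dilute, sulfate-bearing feed, probably because sulfate blocks the tightest sites. I will therefore load at our own concentrations and pH until effluent matches feed, summing uptake across fractions and subtracting any overshoot. After a brief rinse, I will strip until release is negligible and divide released by bound. I will run several cycles, reconditioning with 0.1 M HCl, and report the first separately.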